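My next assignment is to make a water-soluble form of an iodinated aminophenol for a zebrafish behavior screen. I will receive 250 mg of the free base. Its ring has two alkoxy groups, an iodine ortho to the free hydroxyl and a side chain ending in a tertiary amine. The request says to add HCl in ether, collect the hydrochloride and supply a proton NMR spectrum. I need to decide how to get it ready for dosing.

I am only making a salt, but I am still exposing an electron-rich halophenol to HCl. When an electron-rich bromoaminocatechol ether with bromine para to its protected hydroxyl is deprotected in methanolic HCl, some bromine gives way to hydrogen and some to chlorine. I can't assume that carries over to an ortho iodide in ether. If it does, the fish would receive a mixture, and the chloride's matching aromatic splitting could fool me in the NMR spectrum.

So I will take a few milligrams through the exact salt formation and isolation, then compare the crude solid with the free base by liquid chromatography–mass spectrometry. Measuring from the intact compound's ion, I will look 126 units lower for hydrogen replacing iodine. I will also look 92 lower for the chloride, with its 3:1 isotope pair.

If either has formed, I will hold back the batch and try milder salt-forming conditions, using the same analysis. If the salt forms completely without either, I will convert the rest with HCl.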